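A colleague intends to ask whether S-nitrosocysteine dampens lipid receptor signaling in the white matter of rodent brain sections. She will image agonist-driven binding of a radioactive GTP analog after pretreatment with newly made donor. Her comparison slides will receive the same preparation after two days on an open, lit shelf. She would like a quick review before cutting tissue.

Test the shelf-aged solution against buffer before trusting it. S-nitrosocysteine kept like this virtually erases receptor-stimulated binding in rat brain sections, so real inhibition by fresh donor would be masked or look like enhancement. Breakdown products or changes in the synthesis mixture may be responsible.

Measure basal and stimulated binding on neighboring sections with buffer, fresh donor, aged donor and equally aged vehicle lacking thiol. Establish specificity through dithiothreitol reversal and several fresh S-nitrosothiols. She should proceed with buffer as the comparator and exclude any aged solution that inhibits.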